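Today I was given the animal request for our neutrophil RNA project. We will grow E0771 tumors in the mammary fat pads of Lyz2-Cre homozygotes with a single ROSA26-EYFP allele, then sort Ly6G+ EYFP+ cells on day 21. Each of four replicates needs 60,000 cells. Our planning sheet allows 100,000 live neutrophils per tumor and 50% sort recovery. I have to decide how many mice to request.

The usual shortcut is to plug in about 70% labeling from healthy blood, but that can inflate tumor yields three- to fourfold. Labeling depends on location, and I cannot rely on homozygous Cre to compensate. Safer starting fractions are 0.2 for tumor neutrophils and 0.5 for tumor monocytes, macrophages and CD11b+ dendritic cells.

My yield per mouse is live target cells × labeled fraction × sort recovery, or 100,000 × 0.2 × 0.5 = 10,000. Dividing 60,000 by that gives six mice per replicate, or 24 altogether. The shortcut would have had me request eight.

Low labeling is not reported everywhere, so a day-21 pilot will settle the final number. I'll gate CD11b+ Ly6G+ cells before looking at EYFP, using a Cre-negative tumor for background. Blood and lungs come from the same animals. I expect better labeling in lung neutrophils, and uniformly bright alveolar macrophages would confirm a functioning driver and reporter.

I should also ask whether we really want all tumor neutrophils. If so, we should sort on surface markers alone, since the fluorescent minority may be atypical.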